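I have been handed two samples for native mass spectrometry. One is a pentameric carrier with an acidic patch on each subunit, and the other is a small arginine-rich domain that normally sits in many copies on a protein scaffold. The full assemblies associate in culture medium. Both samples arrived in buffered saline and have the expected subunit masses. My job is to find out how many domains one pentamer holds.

Most people would begin with 150 mM ammonium acetate and perhaps retreat to 50 mM. Volatile salt still screens charges before spraying, though, and this lone domain lacks any help from its scaffold neighbors. Even 20 mM might leave me mostly free proteins, whatever happens in medium.

I will therefore exchange both samples thoroughly into 5 mM ammonium acetate near neutral pH. Just 3% residual saline would add about 4.5 mM NaCl. I will add roughly two domains per carrier subunit, wait five minutes on ice, and check for precipitation, since aggregation would rule this approach out.

After recording each component separately, I will calculate occupancy as (complex mass − pentamer mass)/domain mass, without assuming five. Support for my starting concentration is slim, so I will also spray at 10, 20 and 50 mM.

So little salt can promote accidental pairing. I will cross-check by thermophoresis in 20 mM HEPES, 5 mM NaCl, pH 7.2, with 0.05% Tween 20, asking whether neutralizing the patch weakens binding. Even agreement would leave occupancy in cells an open question.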